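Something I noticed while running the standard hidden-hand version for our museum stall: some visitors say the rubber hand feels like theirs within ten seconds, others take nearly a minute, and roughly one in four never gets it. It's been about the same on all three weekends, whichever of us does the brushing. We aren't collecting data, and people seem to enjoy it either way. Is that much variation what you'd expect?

Yes, that's just what I'd expect. Onset commonly takes from about ten seconds to a minute, and around a quarter to a third of people feel little or nothing. People differ in how they weigh sight against their sense of hand position, and in how they respond to suggestion. Getting the same pattern across weekends and brushers suggests your technique is fine.

There's nothing to fix, but for slower visitors, try matched strokes in an irregular rhythm while they keep their hand still and relaxed. Stop after about 90 seconds and tell them that plenty of people never feel it, so nobody leaves thinking they've failed.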